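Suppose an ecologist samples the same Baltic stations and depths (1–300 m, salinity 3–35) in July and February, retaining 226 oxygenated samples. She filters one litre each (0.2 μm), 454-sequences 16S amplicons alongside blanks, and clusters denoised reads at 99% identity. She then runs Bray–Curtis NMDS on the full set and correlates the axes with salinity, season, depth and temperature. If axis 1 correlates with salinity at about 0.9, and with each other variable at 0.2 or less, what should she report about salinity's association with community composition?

If I imagine this conclusion proving wrong despite clean blanks, I look first at the interpretation of the ordination, because blanks cannot reveal confounding. Deep Baltic water is saltier than the surface, so pooling depths could make a depth-related change in communities look like a salinity pattern.

For that to explain the result, though, samples would have to sort substantially by depth along axis 1. That correlation is at most 0.2, or about 4% shared variation, against about 81% for salinity. A step at the halocline could be understated by a linear correlation, but hardly enough to close that gap. The Baltic also has a large horizontal salinity gradient, and keeping only oxygenated samples removes the distinctive anoxic communities most likely to dominate the ordination. I therefore think depth masquerading as salinity is unlikely.

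My other candidate is overreading the axes. NMDS preserves ranked dissimilarities, and its orientation is a matter of convention, so weak correlations with axis 1 do not make season or depth unimportant. Either could separate samples strongly along axis 2. Rotating the plot would leave the salinity gradient intact, however, so this only limits the wording.

I would report that community composition is strongly associated with salinity across these oxygenated samples spanning salinities of 3–35, with salinity by far the strongest measured correlate of axis 1 (about 0.9, versus 0.2 or less). She should give the stress and the other axis correlations alongside it, without presenting 0.9 as proof of causation or as a share of total community variation.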